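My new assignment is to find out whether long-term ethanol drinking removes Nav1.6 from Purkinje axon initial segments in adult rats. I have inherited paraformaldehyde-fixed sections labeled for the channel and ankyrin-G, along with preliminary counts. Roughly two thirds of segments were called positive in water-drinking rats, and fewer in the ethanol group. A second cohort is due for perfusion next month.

A quick report of channel loss could mistake undetected Nav1.6 for absent Nav1.6. Paraformaldehyde probably masks epitopes, a weak antibody adds misses, and the undercount may differ between groups even within one batch. Healthy mouse Purkinje segments are nearly all positive, so these rat controls worry me. I cannot even claim lower levels yet.

I will perfuse the next cohort with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and postfix overnight. Because this approach comes from mice and does not rescue every antibody, I need to test antibodies and dilutions on control rats first, aiming for almost complete labeling.

Ankyrin-G is too abundant in the granule layer for easy identification. Instead I will costain for Kv1.2 to mark the pinceau around each segment, checking that both groups have pinceaux. Each rat's score will be the percentage of those segments containing Nav1.6.

The difference may disappear altogether. Whether ethanol alters sodium current would then remain a question for recordings.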